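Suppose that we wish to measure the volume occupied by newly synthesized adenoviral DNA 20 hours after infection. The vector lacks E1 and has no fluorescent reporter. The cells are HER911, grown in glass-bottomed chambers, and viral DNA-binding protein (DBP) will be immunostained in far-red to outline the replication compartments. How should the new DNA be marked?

Confusion with host DNA synthesis is the natural concern, but the DBP outline lets us confine measurement to viral compartments. More consequential is that marking new DNA delegates part of the chemistry to the cell. An analog is inert until cellular enzymes convert it, and so a labeling recipe is validated only for the cells in which it has been tried.

The recipe most readily borrowed here is 5-ethynyl-2′-deoxycytidine (EdC), which performs well in A549 cells. In HER911 and HEK293, however, the virus replicates while EdC signal stays close to background. The explanation probably lies in the substrate range of the kinases. Thresholding such images would give volumes near zero and suggest dormant compartments.

The working alternative, known from experience, is 5-vinyl-2′-deoxyuridine (VdU). Add it at 50 µM for the final 4 hours. Fix for 15 minutes in 3% paraformaldehyde, quench, permeabilize and stain DBP. Then incubate for 4 hours at 37°C in fresh 50 µM acridine orange–6-methyl-tetrazine, whose intercalation accelerates a reaction that gives no useful signal with conventional tetrazine dyes. Set the volume threshold using infected cells that received the probe but no VdU.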